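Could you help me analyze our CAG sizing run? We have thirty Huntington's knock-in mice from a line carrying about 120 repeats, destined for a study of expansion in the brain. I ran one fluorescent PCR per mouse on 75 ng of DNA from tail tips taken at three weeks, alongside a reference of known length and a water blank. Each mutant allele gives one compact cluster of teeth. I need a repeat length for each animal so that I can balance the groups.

Your existing reactions should do the job. Independent PCRs for every animal become necessary when you want to locate local peaks within a broad, somatically expanded distribution, as in aged striatum. Each bump there represents a small share of the templates, and its position and height can change between reactions. Your DNA comes from three-week tails and gives one compact cluster. Nearly all the mutant templates have about the same length, so whichever ones amplify, they give essentially the same answer.

Go ahead with ordinary sizing.

1. Confirm that the water blank has no product and that the internal size standard was called correctly in every capillary.
2. Check that each cluster is well above background and does not saturate the detector. Dilute and reinject overloaded products, and repeat failed reactions.
3. Take the tallest tooth of the mutant cluster as the modal allele. The neighboring teeth, about three bases apart, are mostly PCR stutter and should not be listed as separate alleles. A cluster standard deviation near two repeats is normal at this length. If two teeth are nearly tied, apply the same rule to every mouse.
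4. Convert size to repeat number by subtracting the non-repeat length of your amplicon and dividing by three. Correct the result against your known reference, because CAG fragments migrate differently from the size standard.
5. Enter one inherited length per mouse. An uncertainty of about one repeat will not matter for allocation.
6. Rank the mice by length within each sex, and randomize neighboring animals among your groups. Check that the group means and ranges are similar.

Keep the traces and the remaining DNA. They provide each animal's starting length and baseline peak width, which you will need when the brains are collected.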